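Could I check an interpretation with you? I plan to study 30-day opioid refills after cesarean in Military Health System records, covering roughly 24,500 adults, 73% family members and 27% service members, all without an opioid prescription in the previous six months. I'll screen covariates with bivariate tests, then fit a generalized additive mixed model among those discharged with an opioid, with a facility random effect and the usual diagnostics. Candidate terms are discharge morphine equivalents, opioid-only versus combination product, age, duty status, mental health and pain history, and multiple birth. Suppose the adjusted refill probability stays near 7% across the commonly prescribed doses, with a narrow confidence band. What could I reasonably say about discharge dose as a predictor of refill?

Let's start with rough counts. If 90% leave with an opioid, we have about 22,000 patients and 1,500 refills, perhaps 1,100 among family members and 400 among service members.

Could pooling those groups manufacture a flat curve? With a 73:27 split, cancellation requires opposite slopes, with the service members' about 2.7 times steeper. A one-point fall in family members would need nearly a three-point rise in service members. Both groups have the same operation in the same system, so that seems unlikely. Different baseline rates are more plausible, and our duty status term handles those.

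Next we set supply against need. Common prescriptions might provide roughly 150 to 300 morphine milligram equivalents, against typical home use of perhaps 50 to 150. Most patients wouldn't run out anywhere in that range, so a plateau makes sense, although refills could rise with much smaller supplies.

Could prescribers be giving more to patients who hurt more, hiding a benefit? Somewhat, though discharge quantities often follow defaults and habit. That would matter for estimating the effect of cutting doses, but our question is about prediction.

So we can reasonably say that, among previously opioid-free patients discharged with an opioid after cesarean, dose adds little to predicting 30-day refill across the commonly prescribed range, after accounting for covariates and facility. About 7% refilled with either smaller or larger prescriptions. We should state that range and the largest difference compatible with the band, without extending the claim to lower doses or to causation.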